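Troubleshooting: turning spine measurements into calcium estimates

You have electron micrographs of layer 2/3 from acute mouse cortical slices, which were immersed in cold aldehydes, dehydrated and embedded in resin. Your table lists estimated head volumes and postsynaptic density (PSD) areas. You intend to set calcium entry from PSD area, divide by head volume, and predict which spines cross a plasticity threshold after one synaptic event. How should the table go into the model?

Entering the table as it stands could overstate each calcium rise about 1.8-fold and send too many spines over threshold. This processing can leave heads with little more than half their near-native volume while sparing the PSDs. Enlarging everything fails too, because it adds about 50% to PSD area and hence to calcium entry.

Provisionally multiply head volume by 1.81, head membrane area by 1.49 and head diameter by 1.22. Keep the measured PSDs, and do not extend these factors to necks.

Labs disagree about the shrinkage, so test your protocol. Divide tissue from the same mice between your fixation and prompt high-pressure freezing with freeze-substitution. Measure roughly 300 random profiles per condition, then find the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Use √k for head diameters and (√k)³ for volumes, and compare PSD lengths separately.

Confirm that the rescaled and frozen distributions overlap throughout. Finally, run the model with raw and corrected heads, and report which threshold crossings depend on the correction.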